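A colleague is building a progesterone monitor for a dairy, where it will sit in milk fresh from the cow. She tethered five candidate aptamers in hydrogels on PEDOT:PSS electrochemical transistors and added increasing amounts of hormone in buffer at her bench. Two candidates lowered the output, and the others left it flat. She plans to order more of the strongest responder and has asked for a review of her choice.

The choice is premature, because fresh milk is much warmer than the bench. Progesterone is uncharged, so the transistor detects it through the rearrangement of the charged DNA. A layer that compacts lowers the output, one that extends raises it, and one already in its binding shape gives nothing. Warming alters the unbound shape. Her favorite could therefore go quiet or reverse in the milking line, while a rejected strand could work well.

She should retest all five at controlled temperatures, such as 21, 25, 30, 35 and 37 °C, including milk at the line's temperature. Each run needs a stable baseline, ascending doses of about 15 minutes each, triplicates and a nonbinding strand. Amplitudes should be compared within a device.

She should then fit the signed change S against concentration c as S = Smax·c/(K + c), where Smax is the plateau and K the apparent dissociation constant. Either direction is usable if it is reproducible throughout the line's temperature range. Evidence for reversal comes from cortisol aptamers in buffer, so only these runs can show how hers behave.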